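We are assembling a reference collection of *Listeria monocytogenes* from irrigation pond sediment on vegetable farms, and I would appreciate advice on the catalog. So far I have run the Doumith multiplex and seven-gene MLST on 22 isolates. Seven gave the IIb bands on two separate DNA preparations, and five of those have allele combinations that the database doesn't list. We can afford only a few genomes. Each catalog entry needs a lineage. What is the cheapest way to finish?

A IIb band pattern shows that ORF2819 is present, and that gene is found in some lineage III strains as well as in lineage I. Your second preparation would give identical bands either way. Lineage III can be frequent in fruit packinghouses. That doesn't tell us its frequency in your ponds, but five unlisted profiles justify checking, and you can start for free.

First, find each profile's nearest database neighbor. If it differs at just one locus from a member of an established clonal complex, it joins that complex and normally shares the lineage. Listed types of known lineage are already finished.

Next, take whatever remains, string the seven gene sequences together, and align them against the same genes from lineage I, II, III and IV references. Compute a neighbor-joining tree and catalog each isolate with the references it clearly groups among, even when the bands suggest otherwise.

Spend your genome budget on weakly supported placements or discordant loci, marking those entries unconfirmed for now. List "PCR serogroup IIb" separately, without translating it into a serotype.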